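A sign that something is present overstates success if success takes more than presence. I've just read two examples. Gadolinium gives Hydra many more of the cups that engulf fluid, but no detectable increase in dye-filled vesicles. Whether the cups abort or the dye stays dim is unresolved.

The other concerns tiny channels cast in a polymer that softens in water. They look excellent when peeled from the mould, then lose much of their depth during soaking and heat sealing. In both, the inspection stops short of the outcome.

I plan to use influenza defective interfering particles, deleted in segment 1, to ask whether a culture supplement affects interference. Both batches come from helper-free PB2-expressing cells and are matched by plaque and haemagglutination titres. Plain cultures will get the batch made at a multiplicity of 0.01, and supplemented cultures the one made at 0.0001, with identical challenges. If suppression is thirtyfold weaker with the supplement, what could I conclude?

I'd be treating equal appearances as equal capacity, although a requirement left unchecked can fail in just one group. My titres match the cups and the unsealed channels, and suppression matches vesicles and final flow. I could blame the supplement for a weakness already in the vial.

The producer cells' PB2 frees particles from needing the interfering segment, so neither titre vouches for it. Production at 0.0001 can alone give much less interfering RNA and over tenfold weaker suppression, probably because particles without the segment build up. I could conclude nothing about the supplement.

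I'll check both batches for deletion-junction RNA and for suppression in non-complementing cells challenged at 0.01. Then I'll split the stronger one between plain and supplemented cultures, each with its own challenge-only control.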